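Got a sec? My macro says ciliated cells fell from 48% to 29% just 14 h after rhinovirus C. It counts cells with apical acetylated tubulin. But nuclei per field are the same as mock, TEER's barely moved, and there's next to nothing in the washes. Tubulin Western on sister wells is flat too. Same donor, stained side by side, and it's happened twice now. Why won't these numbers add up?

My bet is that the ciliated cells are still there but have lost their apical tubulin staining, so your macro no longer recognizes them. Losing 19% of all cells should show in your nuclear counts or washes, and 14 hours is too quick for a real change of cell type. Rhinovirus C targets ciliated cells, and by 12 hours they can lose their tufts while keeping the lineage marker FOXJ1. This may not hold in every culture system, so check it in yours.

There are three explanations I'd consider, in this order:

- Acetylated tubulin has dispersed from the apex through the cell. The total would barely change, fitting both the flat Western and the empty washes. Look for diffuse cytoplasmic signal beneath bare tops.
- The tufts are present, but the macro misses them. Clumped or dimmer tufts can fail a size or intensity cutoff, and swollen cells can lift them out of your apical slice. Use the full stack and check that the threshold isn't being recalculated for each image.
- The cilia have been shed. They won't register in a cell count or pellet well in a gentle spin, so spin the washes at about 16,000 g for 20 minutes and blot the pellet for acetylated tubulin. A total tubulin Western on lysates could easily miss this loss.

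Start today by overlaying the macro's masks on the raw stacks and scoring a few fields blind, including side views. If you can see tufts it missed, fix the macro.

Then stain spare infected and mock membrane for FOXJ1, acetylated tubulin and dsRNA, using isotype-specific secondaries for mouse primaries. Count FOXJ1-positive cells as ciliated, and record tubulin separately as apical, dispersed or absent. Immature ciliated cells also lack tufts, so compare infected cells with uninfected neighbors and mock. An unchanged FOXJ1 fraction with fewer tufts, mainly in infected cells, would point to damaged cells that are still in place. If FOXJ1 drops too, use gamma-tubulin to find the apical carpet of basal bodies. A quick live video before your next fixation will also show whether the beating area has shrunk.

For now, report the result as "cells with apical cilia staining" rather than "ciliated cells", and repeat it in another donor with a UV-inactivated virus control.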